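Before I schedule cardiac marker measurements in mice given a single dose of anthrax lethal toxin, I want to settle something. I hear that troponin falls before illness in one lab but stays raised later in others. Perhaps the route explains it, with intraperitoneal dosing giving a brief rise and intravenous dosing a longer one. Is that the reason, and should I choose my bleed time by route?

Route might contribute, but it hasn't been shown to explain the disagreement, so I won't schedule around it. What I know is that some mice have high markers while looking healthy and can have normal values when sick, despite heart damage. Waiting for signs could miss that injury, and so could routine histology. A small pilot will tell me whether troponin drops after 36 h in our hands. Whichever route we use, I will bleed at about 24 and 48 h, adding 6–8 h if I can.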